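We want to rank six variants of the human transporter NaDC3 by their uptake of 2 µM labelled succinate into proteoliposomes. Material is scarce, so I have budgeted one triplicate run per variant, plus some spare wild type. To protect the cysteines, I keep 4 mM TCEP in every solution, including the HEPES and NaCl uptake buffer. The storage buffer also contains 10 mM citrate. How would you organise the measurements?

Spend the spare wild type on checking the buffer, or all six variants could read close to blank. TCEP is a tricarboxylate, present here in 2,000-fold excess over succinate. Its size is no protection, since a dicarboxylate site may accept two carboxylates and leave the remainder outside. Treat it as an inhibitor until you have tested it.

Exchange the wild type into additive-free buffer and measure its initial rate. Then add back TCEP at 0.1, 0.5, 2 and 4 mm final concentration (all millimolar), holding pH, sodium and potassium constant and subtracting protein-free blanks. Include 4 mM β-mercaptoethanol, since normal transport with this unrelated reductant argues against a redox effect. Citrate also has three carboxylates, so calculate its carryover and test that amount separately. It may prove harmless, as not every polycarboxylate binds well.

Run the variants in a condition that preserves the full rate, probably β-mercaptoethanol or no more than 0.5 mM TCEP, and normalise to incorporated protein. That guidance comes from a single bacterial relative, which is why NaDC3 needs its own check.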